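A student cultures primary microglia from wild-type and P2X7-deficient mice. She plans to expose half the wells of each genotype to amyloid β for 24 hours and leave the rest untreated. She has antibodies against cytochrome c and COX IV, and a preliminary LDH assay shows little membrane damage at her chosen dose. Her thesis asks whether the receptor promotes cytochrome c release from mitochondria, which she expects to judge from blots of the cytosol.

**Question 1. Would equally strong cytosolic bands show that the genotypes release equal amounts?**

They would not. Cytosol contains only the released protein that has stayed in the cell. Amyloid-treated microglia seem to pack cytochrome c into microvesicles in a P2X7-dependent way, so greater export from wild-type cells could hide a difference or invert it. Dividing by the cellular total still omits the exported protein, and LDH reports leakage without ruling out shedding.

**Question 2. What should she collect and calculate?**

Her main measure should be mitochondrial loss relative to each genotype's untreated control. She keeps every well's medium, spins it at 800 × g for 10 minutes at 4°C, and pools the pelleted cells with the attached ones. A further spin at 10,000 × g for about 30 minutes collects vesicles, which she lyses and spikes with 1 µg of carbonic anhydrase to control loading.

She counts and fractionates the cells, with digitonin titrated per genotype, then blots known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V) for cytochrome c. Provided treatment leaves COX IV unchanged, she takes m = M/COX IV and calculates L = 100 × (1 − m_treated/m_untreated). She reports wild-type L minus deficient L in percentage points, with a confidence interval across independent preparations, alongside C and V.

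**Question 3. What must she verify before calling that loss release?**

Degradation and reduced synthesis also lower M, so gains in C and V should match the loss at equal cell equivalents. If so, the change in (C + V)/(M + C + V) with treatment should give the same ranking. Otherwise, she assays the leftover medium and reports net depletion. Because support for vesicular export is still thin, she also probes V for COX IV to look for mitochondria, whether free or inside apoptotic bodies.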